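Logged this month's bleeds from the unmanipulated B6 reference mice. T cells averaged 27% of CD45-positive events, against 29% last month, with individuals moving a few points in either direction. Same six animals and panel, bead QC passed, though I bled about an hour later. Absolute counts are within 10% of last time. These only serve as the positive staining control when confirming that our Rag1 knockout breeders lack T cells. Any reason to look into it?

No, 27% versus 29% is ordinary variation from bleeding, staining and gating. Individuals moved in both directions, absolute counts agree within 10%, and bead QC passed. The extra hour doesn't matter for this purpose.

These mice only need to show that the stain detects a clear T-cell population, and they do. Log the result and carry on confirming the Rag1 knockout breeders.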